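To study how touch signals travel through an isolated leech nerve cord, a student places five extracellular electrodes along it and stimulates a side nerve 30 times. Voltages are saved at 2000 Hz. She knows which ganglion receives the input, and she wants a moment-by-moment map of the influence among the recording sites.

Repeated responses share their underlying connections, while much of their noise differs, so averaging separate connectivity estimates suppresses chance links.

**How should she build the map?**

She should run a General Linear Kalman Filter through each sweep, with both adaptation constants at 0.02–0.05 and two lags per millisecond of the longest delay. The lag matrices A_r give A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000). She then averages |A_kj|² / Σ_m |A_km|², the flow from j to k, across sweeps and relevant frequencies, expecting some delay in its peaks.

**Why not fit all 30 sweeps at once?**

That tracks changes sooner, but at this rate and with these constants it can overfit and obscure the source. It would require antialiased downsampling with proportionally fewer lags, or much smaller constants that forfeit its speed.

**What would justify trusting the result?**

Close fit would not, because wrong networks can fit well. The settings are only starting points for leeches, so she should verify that the stimulated ganglion has the greatest outflow across preparations and nearby parameter values.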